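To list the proteins in basement membranes, the thin sheets supporting tissues, analysts dissolve them with collagenase and trypsin before mass spectrometry. This seems certain to sacrifice collagen IV, yet it stays among the strongest signals, probably through its resistant end domains. Detecting something can require only one sturdy part of it.

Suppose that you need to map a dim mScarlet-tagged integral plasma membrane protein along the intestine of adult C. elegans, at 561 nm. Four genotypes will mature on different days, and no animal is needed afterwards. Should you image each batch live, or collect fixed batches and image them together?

Choosing live worms to protect the label assumes that it is as fragile as the animal, which often underestimates durable signals. Fixation stands where collagenase did, and the anchored tag may persist as the end domains do. Staying live would leave it hidden among gut granules.

Fix with heat alone. By an unknown mechanism, this nearly eliminates gut autofluorescence at 488 and 561 nm and generally spares membrane-anchored reporters. It preserves soluble and peripheral ones poorly, and rounds the lumen.

1. Rinse worms in S medium without levamisole.
2. Add about 1 ml of 95°C water and cool promptly. Pilot a few seconds to a minute.
3. Check brightness and pattern against live siblings at identical settings, including untagged controls.
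4. Store validated batches at 4°C with sodium azide.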